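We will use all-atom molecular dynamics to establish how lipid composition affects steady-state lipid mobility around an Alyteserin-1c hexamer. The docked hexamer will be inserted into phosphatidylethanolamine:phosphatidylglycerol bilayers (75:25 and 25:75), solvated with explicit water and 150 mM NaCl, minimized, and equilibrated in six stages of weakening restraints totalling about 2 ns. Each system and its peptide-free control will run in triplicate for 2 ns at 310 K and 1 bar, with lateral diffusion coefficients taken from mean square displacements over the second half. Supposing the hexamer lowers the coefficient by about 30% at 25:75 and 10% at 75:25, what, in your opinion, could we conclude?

Let's start with how far a lipid travels in the time we have. Taking a rough diffusion coefficient of 0.005 to 0.01 nm² per nanosecond, the root mean square displacement over our 1 ns analysis window is only 0.15 to 0.2 nm. Neighbouring lipids sit about 0.8 nm apart, so we are mostly watching them rattle in place. That motion is subdiffusive, and its slope is not a long-time diffusion coefficient.

Next we ask whether the membrane has settled. We have inserted a docked hexamer and allowed about 3 ns, much of it restrained, before measuring. Lipid repacking, sodium binding and peptide rearrangement take tens to hundreds of nanoseconds, and gathering phosphatidylglycerol around a cationic peptide can take longer. For us to ignore this, relaxation would have to finish within a few nanoseconds, so we probably fall short a hundredfold. Peptide-free controls cannot subtract it, because they have no insertion to recover from, and triplicates can agree while sharing the same drift. That could readily produce a gap as large as 30% versus 10%.

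So we could conclude only that short-time lipid motion differs in these freshly built systems. Stronger slowing by electrostatic attraction is plausible, but we would have established neither its size nor the steady-state ranking. We should extend towards a microsecond or more per run, discard the period in which area, hexamer structure and lipid contacts drift, and fit only where mean square displacement is linear in time, checking that successive blocks agree.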